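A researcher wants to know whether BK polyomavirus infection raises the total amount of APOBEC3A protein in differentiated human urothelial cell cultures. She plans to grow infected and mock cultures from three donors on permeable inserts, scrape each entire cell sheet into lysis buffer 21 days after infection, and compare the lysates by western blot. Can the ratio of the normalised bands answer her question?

In BK-infected urothelium, the cells that display viral antigen and the cells that make APOBEC3 are largely different cells. In ureter organ cultures, the two signals are also separated in time. Viral proteins are widespread at day 14, when APOBEC3 is barely detectable, and by day 21 APOBEC3 is widespread, mainly in antigen-negative neighbours of cells being extruded.

To see what this means for a measurement, let f be the fraction of cells that carry antigen. Let P be their mean APOBEC3A content, N the mean in antigen-negative cells, and M the mean in mock cells. The average over an infected culture is then

T = fP + (1 − f)N,

and the fold induction is T/M.

There are two ways to miss a real response. One is to sample before P or N has risen, so that T is close to M however large f has become. That is the trouble with fixing ureter tissue as soon as infection looks established. The other is to select antigen-positive cells, which measures P alone and discards the term containing most of the responders.

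Take the timing first. She will lyse at day 21, and differentiated urothelial cultures have induced APOBEC3A by then. Next take the selection. She will scrape the entire sheet, so both terms enter the tube. Provided that protein content per cell is similar, a band normalised to total protein is proportional to T. The blot cannot separate P from N, but a question about the total does not require it to.

The ordinary procedure therefore follows. Load equal protein, probe with an antibody validated for APOBEC3A, and expose within the linear range. Normalise each band to its lane's total protein, and divide infected by mock within each donor. She should go ahead with whole lysates at day 21.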